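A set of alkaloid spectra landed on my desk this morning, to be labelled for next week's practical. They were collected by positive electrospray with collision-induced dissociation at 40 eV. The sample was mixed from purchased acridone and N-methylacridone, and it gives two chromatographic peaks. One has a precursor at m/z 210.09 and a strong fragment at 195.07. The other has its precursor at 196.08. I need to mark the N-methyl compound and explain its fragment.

A gap of 15.02 Da appears when a collision gives an ion enough energy to expel a methyl radical. Usually that means the bond to an existing methyl group has broken. It can also follow a skeletal rearrangement, which is apparently why methyl-free pyrroloiminoquinones such as makaluvamine I show the loss at this energy. With unknowns from that family, I would need class-specific fragments shifted by CH₂, or reference spectra, to support an assignment.

This vial, though, was made up from two known acridones. Neither has the pyrroloiminoquinone core, and one is already known to have a methyl on its nitrogen. Ordinary bond cleavage explains the fragment, so I can read it in the ordinary way.

The numbers fit. Protonated N-methylacridone is calculated at 210.0913, and subtracting 15.0235 gives about 195.068. Protonated acridone is calculated at 196.0757. I will label the 210.09 peak as N-methylacridone, annotate 195.07 as loss of its N-methyl group, and label the other peak as acridone. The handout needs no further measurements.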